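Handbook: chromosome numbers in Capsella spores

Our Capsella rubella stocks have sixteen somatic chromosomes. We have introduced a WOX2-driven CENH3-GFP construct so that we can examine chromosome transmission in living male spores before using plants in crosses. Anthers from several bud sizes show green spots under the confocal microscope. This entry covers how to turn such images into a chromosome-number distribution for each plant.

The most important choice is spore age. In Columbia Arabidopsis, the useful stage is late uninucleate. Results vary among labs, and Capsella needs its own calibration, so treat that stage as a starting point to test.

1. Confirm the construct and keep native CENH3. The C-terminal fusion cannot replace the native protein. Avoid substituting 35S or LAT52, which in Arabidopsis give no gametophytic signal and overwhelming pollen fluorescence, respectively.

2. Image buds in developmental order from a diploid reporter plant and an untransformed plant, with identical settings. Arabidopsis meiocytes, tetrads and young spores typically carry a green autofluorescent dot until the mid-uninucleate stage. The untransformed series reveals whether Capsella has the same false centromere.

3. Find the stage with clear nuclear reporter dots and no control dot. Both conditions matter, because WOX2 labeling in Arabidopsis starts only in late uninucleate spores. An easily imaged young spore can show one dot regardless of its chromosome number. If no stage passes, use chromosome spreads.

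4. If calibration agrees, select enlarged, vacuolate spores with a single decondensed nucleus. Reject doublets and older pollen, because division, diffuse vegetative labeling and compact generative or sperm nuclei interfere with counting.

5. Collect z-stacks spanning each nucleus, aiming for three replicates of at least 100 spores. Single planes miss centromeres. Mark especially large or bright dots, which may contain more than one.

6. Compare each plant's entire distribution with the diploid control, which should peak at eight. Measure the control's undercount directly, since Arabidopsis error rates may not transfer. If control errors run only downward, extra dots support gain, and counts at or just below sixteen suggest unreduced spores.

7. Verify apparent losses with meiosis II spreads and examine tetrads for micronuclei. Seven dots may just be eight centromeres with two lying together.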